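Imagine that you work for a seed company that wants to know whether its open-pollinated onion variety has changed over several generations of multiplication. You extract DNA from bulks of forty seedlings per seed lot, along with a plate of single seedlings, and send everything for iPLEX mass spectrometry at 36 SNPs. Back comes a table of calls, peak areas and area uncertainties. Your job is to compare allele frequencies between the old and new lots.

Most of you would divide one area by the total. But think about an AA seedling with a true peak of 9 and a noise bump of 1. You have just given it ten percent of an allele it does not carry.

So put the uncertainty column to work. Subtract it from each area, in seedlings and bulks alike, to get x for A and y for B. A bump may vanish, while a heterozygote's two substantial peaks keep nearly the same balance. Discard reactions totalling less than about 3, raise remaining negatives to zero, and take atan2(y, x), in radians, over π/2.

Now, where do your three genotypes average? Suppose BB sits at 0.8. Centring the heterozygotes will not bring that to 1. You need three anchors per SNP: assign the AA, AB and BB means frequencies of 0, 0.5 and 1, join them with straight lines, and read off each bulk, clamping beyond the ends.

Support for subtraction is still thin, so plot your clusters both ways and watch for rare alleles disappearing.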